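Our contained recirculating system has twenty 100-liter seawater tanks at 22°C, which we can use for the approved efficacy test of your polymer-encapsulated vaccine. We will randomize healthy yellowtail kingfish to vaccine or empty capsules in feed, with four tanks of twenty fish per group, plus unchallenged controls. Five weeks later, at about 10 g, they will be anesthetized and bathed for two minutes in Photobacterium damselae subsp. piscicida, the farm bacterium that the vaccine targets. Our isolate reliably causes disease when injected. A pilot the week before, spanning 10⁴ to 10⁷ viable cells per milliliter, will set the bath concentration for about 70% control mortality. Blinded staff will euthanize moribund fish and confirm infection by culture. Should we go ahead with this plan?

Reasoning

The isolate causes disease when injected, but does that tell me a bath will work? Injection bypasses mucus, skin and gill defenses. A 10 g fish might ventilate around ten milliliters a minute, and less under anesthesia, so two minutes brings only a small volume across its gills. Only a fraction of those bacteria will attach, and fewer will invade. That unknown fraction could vary by more than the pilot's thousandfold range. There is therefore a real risk that even the highest concentration leaves nearly every fish healthy.

Wouldn't the pilot catch that? It would, but disease and culture confirmation can take one to two weeks, and only one is available. The pilot can select a concentration if the route works quickly. If it fails, there is no time to validate an alternative while the vaccinated fish keep growing past the intended test age.

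Are there enough fish? With eighty per group and a modest within-tank correlation of 0.05, the effective number is about forty. A fall from 70% to 35% mortality is then a little over three standard errors, which is adequate. A fall from 10% to 5% is less than one. Replication is fine provided the challenge takes.

Could crowding or temperature distort the result? Twenty 10 g fish in 100 liters make only two kilograms per cubic meter, a light load, and 22°C suits both kingfish and this disease. Neither concerns me, and twenty tanks leave room for controls and a pilot.

I would change the order before going ahead. Run the bath pilot before vaccination begins, using unvaccinated fish of about 10 g and the full observation period. Include an injected comparison group under your approval, so that a failed bath is interpretable and injection is available as a fallback, although it would not measure protection at mucosal surfaces. I cannot say the bath will fail, but I am fairly sure the risk is too large to discover with one week left.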